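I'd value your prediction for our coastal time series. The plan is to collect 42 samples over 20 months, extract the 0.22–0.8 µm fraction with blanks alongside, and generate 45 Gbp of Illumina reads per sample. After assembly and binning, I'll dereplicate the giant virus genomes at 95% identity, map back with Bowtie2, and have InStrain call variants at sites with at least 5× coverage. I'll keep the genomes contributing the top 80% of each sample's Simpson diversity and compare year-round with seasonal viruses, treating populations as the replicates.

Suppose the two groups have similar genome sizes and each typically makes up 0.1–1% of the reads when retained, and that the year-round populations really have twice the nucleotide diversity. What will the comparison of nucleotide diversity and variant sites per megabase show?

The 5× threshold catches my eye first. At that depth, a variant carried by a tenth of the population will usually go uncalled, so a well-covered genome can look more variable than a poorly covered one. For that to distort your comparison, one group would have to sit near the threshold while the other was sequenced much more deeply.

So where will your genomes sit? Taking 0.1–1% of 45 Gbp gives 45–450 Mbp per retained population. For a genome of roughly 400 kb, that is about 100–1,000× coverage, and even a 1 Mb genome gets 45–450×. If that share were divided among several genomes, you would still typically have tens to hundreds of reads per site. Keeping only the dominant genomes in each sample also leaves out the occasions when a seasonal virus is barely present.

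At those depths, most variants above InStrain's default 5% frequency cutoff will be detected, and extra reads bring diminishing returns. Nucleotide diversity is less sensitive still, because it depends mainly on common alleles. Your two groups also have similar genome sizes and read shares, so any remaining loss falls on both about equally. Coverage will neither create nor hide a twofold difference here.

I expect the year-round populations to show about twice the nucleotide diversity of the seasonal ones, along with clearly more variant sites per megabase. The second ratio need not be exactly two, since a site counts once whether its minor allele is at 6% or 50%, while nucleotide diversity weights it by frequency. With one summary value per population, the statistical strength will depend on how many populations fall in each group and how much they vary, but the difference you measure will reflect real biology.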